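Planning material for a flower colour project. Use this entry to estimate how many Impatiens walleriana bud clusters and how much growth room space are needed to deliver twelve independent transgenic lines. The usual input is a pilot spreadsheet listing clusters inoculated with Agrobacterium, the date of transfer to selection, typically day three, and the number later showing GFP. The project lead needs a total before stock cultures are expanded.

Pilot counts arise from gene transfer during co-culture, so they reflect the time allowed. These clusters respond poorly to three days, and budgeting from such counts greatly inflates the order.

1. Redo the pilot with six days of co-culture, dark, at 24°C. Six or seven days should bring expression to around three clusters in ten.
2. Hold each ten clusters on filter paper with about 40 µL of inoculation medium in a 100 mm dish, omitting agar. Near dryness keeps Agrobacterium manageable for up to ten days.
3. For an unfamiliar cultivar or strain, include three, five, seven and nine days, because the timing rests on limited evidence. Use the shortest that regenerates well with close to peak expression.
4. Select with 50 mg/L kanamycin and 250 mg/L carbenicillin, lowering kanamycin to 35 mg/L for rooting. Verify uniform fluorescence and integration, because glowing clusters do not all yield stable plants.
5. Count at most one line per cluster, since sibling shoots may share an event.
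6. Calculate clusters needed as 12 × clusters inoculated ÷ confirmed lines, adding a margin for losses.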